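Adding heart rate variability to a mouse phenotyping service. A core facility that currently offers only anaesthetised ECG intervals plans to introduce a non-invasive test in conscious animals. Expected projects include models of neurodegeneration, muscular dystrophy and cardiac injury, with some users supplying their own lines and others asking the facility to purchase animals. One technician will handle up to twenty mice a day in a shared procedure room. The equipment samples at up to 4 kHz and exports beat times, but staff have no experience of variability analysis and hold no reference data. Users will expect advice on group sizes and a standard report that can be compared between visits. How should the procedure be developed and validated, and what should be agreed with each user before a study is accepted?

I would build the service around one standardised recording method, reporting heart rate, SDNN and RMSSD. Use footpad electrodes in a tunnel, accepting that restraint influences the result.

1. Fix the conditions. Book quiet morning slots at a stable temperature, before any anaesthesia. Start with two or three habituation sessions, five minutes of settling and ten minutes of recording at 2 to 4 kHz. Twenty mice will probably require two stations.
2. Fix the analysis. Average several clean segments of equal length, perhaps 30 seconds, excluding ectopic beats and adjacent intervals. Keep waveforms, because beat times alone cannot distinguish artefact from arrhythmia.
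3. Record about twelve mice per sex and background on three days to estimate variation within and between animals for power calculations.
4. Confirm that atropine, around 1 mg/kg intraperitoneally, lowers RMSSD, although this does not prove sensitivity to disease. Compare against a collaborator's telemetry if possible.
5. Report individual values, change from baseline, variability plotted against heart rate and the percentage of beats rejected.

Agree the primary endpoint, smallest worthwhile effect, group size, time points, blinding, exclusions, ethical approval and costs with each user. Supplied lines need health clearance and littermate controls, while purchased mice need a specified substrain and one to two weeks of acclimatisation.

Restrained C57BL/6 mice can have too little variability to show a fall after infarction. When purchasing for such studies, consider C57BL/6 × 129 F1 hybrids, which tend to start higher, allowing for losing about half after infarction. This may not hold in every laboratory, so compare baselines first.

Pilot any line with tremor, weakness or breathing difficulty, and refer studies needing resting or circadian measurements for telemetry.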